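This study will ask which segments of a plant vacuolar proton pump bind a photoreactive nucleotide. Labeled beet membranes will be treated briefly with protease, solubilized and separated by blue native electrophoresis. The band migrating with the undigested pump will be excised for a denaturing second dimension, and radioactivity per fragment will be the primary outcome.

Before relying on the excised band, we will check what it retains. Nicked rabbit muscle RyR1 keeps its usual position in sucrose gradients despite shedding most of one strongly labeled fragment. A pump on a native gel might also lose a piece with no obvious shift, and excision would then undercount that segment.

We will reserve part of each solubilized digest and slice the entire native lane, from the well to the front, keeping any pellet removed before loading. Equivalent proportions of reserved digest, main band, remaining slices and pellet will be analyzed on one denaturing gel. Membranes labeled with excess competing nucleotide will be processed identically.

Competable fragments underrepresented in the main band will be located slice by slice and identified by N-terminal sequencing, since other membrane proteins also bind nucleotides. Their specific labeling will be the label-to-stain ratio minus its counterpart with competitor.

The main band will suffice only if it holds essentially all of each pump fragment's competable input signal. Our default outcome will include pump fragments from the whole lane.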